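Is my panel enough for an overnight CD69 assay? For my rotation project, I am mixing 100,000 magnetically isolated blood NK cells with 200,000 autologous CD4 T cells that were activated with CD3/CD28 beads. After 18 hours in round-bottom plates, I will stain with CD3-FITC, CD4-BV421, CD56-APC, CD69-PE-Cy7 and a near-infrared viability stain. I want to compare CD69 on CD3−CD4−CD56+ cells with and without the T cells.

**Accepted answer:** You need one more reagent, a tracking dye, and it must go on the NK cells before you mix them.

Brief encounters with activated T cells can leave CD3 on NK cells, affecting roughly 5 to 40 percent of them. Dim CD4 staining can develop too. Your double-negative gate would drop those cells specifically from the mixed wells, probably making CD69 induction look smaller. CD56 alone won't solve this, as some T cells express it.

1. Move CD3 off FITC to make room for CFSE.
2. Run a purity stain on the isolate. Any T cells in it will become dye-positive.
3. Label with 5 µM CFSE at room temperature for 10–15 minutes, then quench and wash carefully. Use less if it harms the cells or swamps neighbouring channels.
4. Seed both NK-only and mixed wells from that tube. Also plate unlabelled T cells alone, and unlabelled NK cells to see whether CFSE itself changes CD69.
5. At 18 hours, pipette with EDTA to pull cell pairs apart, then apply your panel.
6. Select live singlets and draw a gate in the gap between unlabelled and CFSE-labelled cells. Measure CD69 on the whole labelled population. Check that it expresses CD56, and **leave the CD3-positive and CD4-dim cells in**.
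7. Look at the labelled CD3-positive events. True NK cells scatter like single cells and carry much less CD4 than your T cells, whereas conjugates tend to be fully bright with wider pulses. Hardly anything from T-only wells should reach the final gate.

These effects are documented in few donors, and the CD69 bias is an inference, so find out what happens at your time point. For each donor, report f, the fraction of labelled cells your original gate would exclude. Multiply f by the CD69 percentage in retained cells minus that in excluded cells: f × [P(retained) − P(excluded)]. A negative answer means that gate would have underestimated activation.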